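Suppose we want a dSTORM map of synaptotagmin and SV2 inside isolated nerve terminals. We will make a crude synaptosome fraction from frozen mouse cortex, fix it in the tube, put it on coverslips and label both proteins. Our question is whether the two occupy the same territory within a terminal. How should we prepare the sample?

Most of you would reach for formaldehyde. It clumps suspended synaptosomes, even when used briefly in the cold and quenched, so your map could span several terminals. Use EGS, ethylene glycol bis(succinimidyl succinate). It permits staining and super-resolution imaging and adds no visible clumps, although that contrast rests on looking at images without counting.

Pass the suspension, in ice-cold PBS, once through a 27-gauge needle. Give it 10 minutes in 2–2.5 mM EGS, then 30 minutes in 50 mM glycine, pH 7.0, at 4°C. Let the negatively charged particles settle for an hour on positively charged, aminosilane-treated glass. Their staying put is a matter of informal experience, so look before and after washing.

Now, is every object one terminal? You can't assume so, because synaptosomes also stick together unfixed, increasingly with pelleting and time. An unfixed control contains those aggregates too, and dilution won't separate them. So work promptly, spin sparingly, and mix two differently dyed aliquots before processing. If you find objects carrying both colors, trim the handling and repeat that test before interpreting protein overlap.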